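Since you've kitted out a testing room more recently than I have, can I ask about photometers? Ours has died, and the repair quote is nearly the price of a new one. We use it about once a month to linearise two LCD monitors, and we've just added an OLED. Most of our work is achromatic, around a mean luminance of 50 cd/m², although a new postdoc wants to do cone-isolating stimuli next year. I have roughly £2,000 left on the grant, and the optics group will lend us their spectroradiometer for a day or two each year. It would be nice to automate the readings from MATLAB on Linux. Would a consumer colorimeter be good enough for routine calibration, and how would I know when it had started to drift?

Yes, a good consumer colorimeter is enough for monthly linearisation around 50 cd/m². I'd buy a Calibrite Display Pro HL or its predecessor, the X-Rite i1Display Pro, for roughly £200 to £300, and skip the repair. Its main error depends on the display's spectrum and largely cancels when you normalise a gamma curve.

On Linux, install a current ArgyllCMS and call its spotread utility from MATLAB using system(). Warm the displays up for 30 minutes, measure 17 to 33 grey levels through your experimental code, then remeasure with the lookup table applied to confirm linearity. On the OLED, disable automatic dimming where possible and use your real stimulus size and background, because luminance can depend on the rest of the image. Don't rely on readings very near black.

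To catch drift, I'd do the following:

- Borrow the spectroradiometer when the colorimeter arrives, and measure white, mid-grey, red, green and blue with both. This gives you a baseline and a correction matrix for each display. Repeat annually.
- Log those patches monthly at fixed monitor settings. A similar shift on all three displays points to the meter, whereas a shift on one points to that display. Both LCDs could age together, so the OLED is a useful comparison.
- Investigate repeatable changes beyond about 2 to 3% in luminance or 0.003 in chromaticity. A second colorimeter, stored in a sealed box with desiccant, would settle the matter in minutes and is well within budget.

For cone isolation, you'll need the spectra of the primaries, so time next year's loan for when the postdoc starts building stimuli. Check that the channels add properly, especially if the OLED has a white subpixel. The colorimeter can monitor stability between loans.

I'd only pay for a research instrument, such as a Cambridge Research Systems ColorCAL, if you need documented absolute calibration or vendor support for MATLAB.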